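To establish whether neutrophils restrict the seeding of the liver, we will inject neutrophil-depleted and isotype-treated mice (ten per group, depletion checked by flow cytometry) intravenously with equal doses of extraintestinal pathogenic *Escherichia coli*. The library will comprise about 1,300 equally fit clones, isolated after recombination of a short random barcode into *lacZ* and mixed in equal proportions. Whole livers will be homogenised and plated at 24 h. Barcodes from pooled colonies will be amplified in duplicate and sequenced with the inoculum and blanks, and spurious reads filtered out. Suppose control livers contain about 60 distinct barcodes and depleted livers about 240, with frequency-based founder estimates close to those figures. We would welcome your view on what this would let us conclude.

Counting barcodes counts founders only if each cell carries one tag, so it is worth asking whether some could carry several. That is unlikely here, because the barcode occupies a single chromosomal site and the clones were isolated before mixing. An occasional double-tagged clone would also inflate both groups by the same proportion, leaving their ratio intact.

The library is large enough for the comparison. Allowing for founders that share a barcode by chance, 60 and 240 tags out of 1,300 correspond to roughly 61 and 265 founders, so neither group is near saturation. Equal fitness and starting proportions, the blanks and the agreement with frequency-based estimates all support taking the counts at close to face value. Faster growth of the same few founders would increase the bacterial burden without adding barcodes.

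Provided the difference is consistent across mice, you can conclude that neutrophils restrict seeding of the liver. About four times as many bacterial lineages establish there and persist to 24 hours when neutrophils are depleted.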